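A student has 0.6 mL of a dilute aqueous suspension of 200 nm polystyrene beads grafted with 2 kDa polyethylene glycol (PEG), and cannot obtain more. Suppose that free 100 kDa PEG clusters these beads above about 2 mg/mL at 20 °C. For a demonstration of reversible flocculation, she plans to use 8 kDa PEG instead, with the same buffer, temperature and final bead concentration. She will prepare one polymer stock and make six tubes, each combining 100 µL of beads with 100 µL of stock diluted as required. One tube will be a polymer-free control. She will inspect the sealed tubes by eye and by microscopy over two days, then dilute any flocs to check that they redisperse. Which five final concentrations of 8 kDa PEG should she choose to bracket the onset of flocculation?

Free PEG clusters beads by depletion. When two surfaces come close enough to exclude polymer coils from the gap, the surrounding solution pushes them together. The attraction is roughly the osmotic pressure multiplied by the volume in which the two exclusion layers overlap.

For hard spheres, that volume scales with the square of the coil size. Going from 100 to 8 kDa shrinks the coil radius from about 16 nm to about 4 nm, reducing the volume around sixteenfold. The same mass supplies 12.5 times as many coils, however, so the two changes almost cancel. This predicts an onset near 3 mg/mL and suggests a tight series around that value.

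But these beads are not hard spheres. The grafted PEG that keeps them apart also forms a soft, penetrable layer a few nanometers thick. A 100 kDa coil is much larger than this layer and sees something close to a wall. An 8 kDa coil is comparable in size and can partly enter it, which thins the exclusion zone, while the grafted chains still resist being pressed together. Because the attraction depends on the square of the remaining thickness, halving that thickness raises the required concentration about fourfold. An onset in the tens of mg/mL is therefore quite plausible. We can be fairly sure of the direction of this shift, but not its size, since we do not know the grafting density.

Could the free polymer bridge the beads instead? That is unlikely with short chains and a PEG coating. Nor should PEG lose solubility at 20 °C in an ordinary dilute buffer. Concentrated PEG does raise viscosity and reduce the density difference that makes flocs settle, so the strongest tube may look unchanged by eye. Two days of observation with microscopy should still reveal clusters.

The six tubes use all her beads, so she has no second attempt if every concentration is too low. A wide series with roughly threefold steps sacrifices precision but gives a good chance of having both a dispersed and a flocculated tube, which is all the demonstration needs.

She should choose final concentrations of 2, 6, 18, 50 and 150 mg/mL. A 300 mg/mL stock in her buffer provides the highest directly, and dilutions to 4, 12, 36 and 100 mg/mL provide the others after mixing with the beads.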